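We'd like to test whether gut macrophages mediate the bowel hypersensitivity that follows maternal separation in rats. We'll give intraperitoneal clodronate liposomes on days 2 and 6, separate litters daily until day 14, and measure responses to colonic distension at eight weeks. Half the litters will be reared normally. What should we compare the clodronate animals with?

Your delivery method touches the very pathway you're testing. In such experiments, a matched vehicle can supply an extra provocation that the intended insult needs, and removing the responding cells abolishes the effect of both.

Macrophages ingest empty liposomes, and injections are stressful. Newborn rat microglia can be altered by empty liposomes, so I'd suspect, without knowing, that gut macrophages can too. You might then overstate what separation does, and credit clodronate with preventing hypersensitivity partly of your own making.

Give both separated and normally reared litters three controls: empty liposomes, saline and no injection. Match volume and schedule across the injected groups, and compare the separation effect among treatments within each sex. If it appears only with empty liposomes, suspect the carrier. If it also appears with saline but not in uninjected rats, suspect the injections. To implicate macrophages in separation alone, it should be comparable in all three and diminish with clodronate.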